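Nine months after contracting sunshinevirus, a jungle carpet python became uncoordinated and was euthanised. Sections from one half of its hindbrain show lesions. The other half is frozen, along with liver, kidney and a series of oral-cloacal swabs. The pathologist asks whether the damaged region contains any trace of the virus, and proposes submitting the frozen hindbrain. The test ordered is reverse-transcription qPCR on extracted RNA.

The choice of specimen follows from what generates the signal. A culture turns positive only if the sample holds infectious particles. In pythons infected for months, brain is a poor source of these despite its lesions, which is why isolation relies on a filtered, high-load swab and on pooled liver and kidney.

Here the signal comes from copying extracted RNA. That requires an intact target region, whether or not the virus can still infect a cell. Poor recovery in culture therefore gives no reason to reject brain. Furthermore, an extract reports only on the material it came from. Since the question concerns the hindbrain, neither a swab nor a kidney could answer it.

Submit the hindbrain as proposed. Using clean instruments, cut the area matching the lesions, extract its RNA, and run it with an extraction blank, a positive control and an inhibition control. With valid controls, a positive result places viral RNA in that piece of tissue, without proving viability or causation. A negative result means that none was detectable there.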